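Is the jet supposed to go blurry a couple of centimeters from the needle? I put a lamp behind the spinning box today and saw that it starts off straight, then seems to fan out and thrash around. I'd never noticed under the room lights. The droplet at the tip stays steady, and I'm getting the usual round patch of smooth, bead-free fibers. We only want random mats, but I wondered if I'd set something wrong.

Yes, that's the normal whipping instability. The charged jet starts straight, then repels itself into loops that move too fast for your eye to follow. This stretches the fibers thin and lays them down randomly, just as you want. With a steady droplet and smooth, bead-free fibers, you can keep your settings as they are. The lamp simply showed you what was there all along.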